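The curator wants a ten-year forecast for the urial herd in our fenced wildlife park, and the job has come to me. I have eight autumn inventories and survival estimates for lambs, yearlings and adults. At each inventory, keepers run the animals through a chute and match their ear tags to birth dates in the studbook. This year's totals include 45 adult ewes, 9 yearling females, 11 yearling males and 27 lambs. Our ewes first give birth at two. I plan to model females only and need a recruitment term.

Every age in these inventories comes from a recorded birth date, which settles my choice of denominator. Had the keepers sorted the animals by eye across a paddock, I would expect some yearlings of each sex to be hiding in the ewe total and dragging down the lamb ratio. With tags checked against the studbook, my 45 ewes really are 45 adults. I can use lambs per adult ewe without adjustment.

This year that gives R = 27/45 = 0.60, or 0.30 daughters per ewe at an even sex ratio. I will repeat the calculation for the other seven inventories to get a range for the forecast.

Writing SY and SA for yearling and adult survival, I get a first row of [0, 0.5 × R × SY, 0.5 × R × SA], where R belongs to the autumn at the end of each step. Current yearlings contribute because they will be two by then. Current lambs will be only one, so their entry stays at zero.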